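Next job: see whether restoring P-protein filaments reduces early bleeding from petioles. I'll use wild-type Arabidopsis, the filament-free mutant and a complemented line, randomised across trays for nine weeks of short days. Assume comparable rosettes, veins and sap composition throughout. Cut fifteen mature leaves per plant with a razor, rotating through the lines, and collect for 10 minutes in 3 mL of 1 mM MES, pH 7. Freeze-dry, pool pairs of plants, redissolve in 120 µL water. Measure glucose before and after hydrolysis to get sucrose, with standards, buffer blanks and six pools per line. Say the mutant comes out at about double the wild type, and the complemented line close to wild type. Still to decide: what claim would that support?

Sucrose collected from a cut petiole reflects the volume of sap lost and its concentration, plus a little from damaged cells. A sweeter mutant could therefore appear to bleed more. However, its sap would need to be about twice as concentrated to explain this result, and sap composition is taken as comparable. Similar rosettes and veins, randomised trays and rotated cutting also leave little room for a twofold difference in supply.

Sucrose from cut cells should be similar in all three lines, so it would shrink the ratio without creating a difference. Invertase released at the wound could turn some sucrose into glucose, which the assay would subtract. To mimic the result, it would have to remove about half the sucrose selectively in both filament-containing lines. That is unlikely during a brief, dilute collection, and the glucose readings before hydrolysis would expose it.

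The collection conditions suit the question. With no EDTA, calcium-dependent sealing is left to operate, and ten minutes emphasises early losses. The return to wild-type values on complementation ties the difference to the restored gene and argues against an unrelated mutation.

The result would support the claim that restoring P-protein filaments reduces early phloem bleeding from cut Arabidopsis petioles to about the wild-type level, roughly halving the sucrose lost in the first ten minutes. That is good evidence that the filaments contribute to rapid wound sealing. It does not establish how quickly flow stops, whether sealing is complete, or exactly where the filaments obstruct it.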